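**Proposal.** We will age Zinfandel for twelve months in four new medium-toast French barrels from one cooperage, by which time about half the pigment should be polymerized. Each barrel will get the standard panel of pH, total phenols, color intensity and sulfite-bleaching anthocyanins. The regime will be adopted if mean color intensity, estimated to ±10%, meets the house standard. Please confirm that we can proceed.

**Review.** Four barrels gave me pause, because the panel includes a value derived by subtracting one reading from another of similar size, which tends to inflate relative variation. It is the probable reason that bleaching estimates of anthocyanins can have a coefficient of variation of 30–50% among year-old barrels. A precise anthocyanin mean could require dozens.

That scatter may well appear here, but it cannot reach your decision, which depends on color intensity alone. Intensity is a sum of absorbances, and varies by about 3% among such barrels. With four, the 95% interval is about 3.18 × 3/√4, or ±5%, comfortably inside your requirement. Proceed with four barrels and the standard panel, and compare mean intensity with the house standard as proposed.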